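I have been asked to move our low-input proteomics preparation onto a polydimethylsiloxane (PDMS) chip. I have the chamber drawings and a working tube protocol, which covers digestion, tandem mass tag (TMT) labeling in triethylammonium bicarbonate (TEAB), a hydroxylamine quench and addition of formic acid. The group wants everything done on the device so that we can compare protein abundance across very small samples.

Simply scaling down the volumes would ignore what the walls are made of. Following hydroxylamine with formic acid can leave PDMS channels dark and full of bubbles, which may push samples out of place. My instinct would be to blame carbon dioxide from TEAB, but the useful change is the quencher. Tris consumes leftover TMT through its primary amine and lets me keep both buffer and acid.

For a labeling volume V, I need V/3 of 200 mM Tris at pH 8 to reach 50 mM. I will allow a full hour with shaking, since mixing alone may take 20 minutes. Then I will double the volume with 10% formic acid, pool and desalt on C18. I must check that the drawings allow about 2.7V.

The chemistry behind the darkening is unproven, and no safe hydroxylamine concentration is established, so I cannot count on merely diluting it. My first run will be a reagent blank, photographed after every addition. If that bubbles, I will leave out the quencher and TEAB in turn.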